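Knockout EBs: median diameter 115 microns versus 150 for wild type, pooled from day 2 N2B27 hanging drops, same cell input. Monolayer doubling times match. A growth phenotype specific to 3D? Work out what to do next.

Possibly, but my first suspect is more EBs per drop. Mouse ES cells in N2B27 drops tend to form several unequal aggregates, so equal input doesn't guarantee equal cells per EB. The diameter ratio means about 45 percent of wild-type volume, which roughly twice as many EBs could explain. Pooling could also mislead me if wild-type EBs fuse more.

I'll image individual drops at 6, 24 and 48 hours, counting and sizing every aggregate, however small, then dissociate about thirty whole drops per genotype at the later two times for cells per drop. Extra aggregates or stray cells suggest adhesion, so I'd stain E-cadherin. Equal cell and aggregate counts suggest tighter packing or smaller cells. A widening gap in cell counts calls for EdU and cleaved caspase-3. I'll also compare growth after spinning into low-attachment U-bottom wells, confirming one EB per well.

Before calling it 3D-specific, I need monolayer growth measured in N2B27 too, plus a second clone or rescue.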